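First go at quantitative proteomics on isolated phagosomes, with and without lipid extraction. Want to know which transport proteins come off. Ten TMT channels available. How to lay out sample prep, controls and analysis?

Run five independent preps, each split into mock and extracted halves, in one 10-plex. Pairing removes much of the prep variation.

1. Pilot the extraction. For cholesterol, start around 10 mM methyl-β-cyclodextrin for 15 to 30 minutes. Confirm lipid loss and check that a luminal protein such as cathepsin D stays in.
2. Split by bead count, treat, then reisolate and wash identically. Save the supernatants.
3. Aim for 10 to 25 µg protein per channel. Lyse in SDS, spin out the beads, reduce, alkylate, clean up by SP3 or S-Trap, and digest with trypsin.
4. Label in HEPES or TEAB, avoiding Tris, with randomised channels. Confirm over 95% labelling before pooling.
5. Fractionate at high pH and request SPS-MS3 to limit ratio compression.
6. Filter at 1% FDR and normalise to integral membrane proteins such as LAMP1 and LAMP2, once confirmed stable per bead, since total-signal normalisation can hide widespread loss. Avoid Rab7 and flotillin as references: brief cholesterol extraction of late phagosomes can partly remove both while dynein stays, making it look enriched.
7. Run paired limma on log2 intensities at 5% FDR. Trust hits most when subunits of a complex, such as dynein or dynactin, fall together.
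8. Blot pellets and supernatants to confirm release. Dynein's retention may not hold in every prep, so check it and its recruiter Rab7 separately.

If specificity is the main concern, use three preps with mock, extracted and cholesterol-loaded cyclodextrin arms, plus one pooled channel, accepting lower power. Talk to the facility before starting, and avoid BSA in the final washes because it swamps scarce motors.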